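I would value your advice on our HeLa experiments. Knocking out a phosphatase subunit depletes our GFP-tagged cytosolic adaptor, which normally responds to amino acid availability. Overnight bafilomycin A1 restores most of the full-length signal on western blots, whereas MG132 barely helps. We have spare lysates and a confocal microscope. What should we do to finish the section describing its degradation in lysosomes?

Your priority is to establish whether the adaptor reaches lysosomes at all. Bafilomycin can disturb mTORC1 signaling as well as proteolysis, so it might remove the trigger for degradation elsewhere. How often this explains a rescue is unknown, and band intensity cannot distinguish the possibilities.

1. Fix parental and knockout cells, with and without drug, and stain for GFP and LAMP1. Antibody staining avoids relying on GFP fluorescence, which acid quenches. Measure signal inside LAMP1 compartments and in the cytosol separately. Repeat with E-64d and pepstatin A, since bafilomycin can also impair delivery.

2. Seek delivery in untreated knockout cells. Use an mCherry fusion, whose tag survives lysosomes better, and look for lysosomal fluorescence and a free tag band that diminishes with inhibitors.

3. Run your lysates with and without lambda phosphatase. If bafilomycin shifts the adaptor toward its dephosphorylated position, suspect altered signaling.

Lysosomal accumulation with protease-dependent tag release supports your interpretation. If the restored adaptor is diffuse, say that its loss is bafilomycin-sensitive and that its degradation site remains unknown.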